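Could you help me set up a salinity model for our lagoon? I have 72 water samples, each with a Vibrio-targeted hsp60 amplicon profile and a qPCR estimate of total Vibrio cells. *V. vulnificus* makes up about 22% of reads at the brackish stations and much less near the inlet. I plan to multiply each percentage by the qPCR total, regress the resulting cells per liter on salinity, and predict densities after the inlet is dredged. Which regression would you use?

Fix the response variable first, because that multiplication probably overstates *V. vulnificus*. Your 22% of reads could mean roughly a tenth of the cells. Like *V. cholerae*, it carries hsp60 on both chromosomes, which may inflate its share alongside primer affinity. The inflation varies with the community, so it can distort your slope too.

1. Mix counted cells of your main species in even and uneven proportions, and process them like lagoon samples, including extraction.
2. Sum both gene copies within each species. From the even mixture, calculate e = read share / cell share.
3. Convert field read shares r with p_i = (r_i/e_i) / Σ(r_j/e_j), after confirming that this recovers the uneven mixtures.
4. Multiply p by the qPCR total.
5. Regress log density on salinity, accounting for repeated sampling of stations. Refit across plausible efficiencies to see how far the forecast moves.

The twofold expectation rests on limited evidence and could change or reverse with your protocol. Until your mixtures are sequenced, label the predicted densities as probable overestimates.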